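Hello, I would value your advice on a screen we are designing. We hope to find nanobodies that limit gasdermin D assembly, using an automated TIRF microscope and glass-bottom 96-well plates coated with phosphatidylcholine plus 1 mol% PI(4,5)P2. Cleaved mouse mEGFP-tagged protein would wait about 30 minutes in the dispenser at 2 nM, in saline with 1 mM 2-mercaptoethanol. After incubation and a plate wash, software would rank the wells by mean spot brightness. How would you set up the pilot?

Most people would begin by tuning exposure and detection thresholds until the control wells looked good. That cannot restore protein missing from the membrane. Thirty minutes in 1 mM 2-mercaptoethanol lowers spot density for this protein at your concentration and on your lipids, and the wait in the dispenser supplies exactly that treatment. Here is what I would do.

1. Remove reductant from the dispenser buffer and nanobody diluent. This is the change that matters most. Substituting 1 mM DTT or TCEP also costs spots.
2. Use the first plate to check your preparation, as the outcome is not consistent from lab to lab. Divide a single digest at 2 nM, add 1 mM 2-mercaptoethanol to one share, and leave both for 30 minutes at matching pH. Include wells of uncleaved protein for background.
3. Have the software report dilution-corrected spots per area before brightness. Otherwise a nearly empty well could be ranked on a few stray particles.

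Build the screen around reductant-free saline, and allow the additive back only if treated wells easily clear background and give up neither density nor brightness.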